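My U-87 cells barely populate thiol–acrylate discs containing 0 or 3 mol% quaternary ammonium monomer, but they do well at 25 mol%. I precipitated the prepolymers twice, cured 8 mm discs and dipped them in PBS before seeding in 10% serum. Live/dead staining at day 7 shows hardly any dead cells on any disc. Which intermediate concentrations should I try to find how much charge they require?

First find out whether they require any. Precipitating the prepolymers cannot remove what remains unbound after curing. Such leftovers probably hinder attachment unless high charge compensates, so your 0 and 3 mol% discs might match the others after thorough cleaning. The scarcity of dead cells is no reassurance, because cells that never attach get washed off.

Keep your three formulations and prepare each in three ways: dipped as before, soaked for an hour in 70% ethanol, or dialyzed for several days and then given the same ethanol soak. For dialysis, use plenty of water and replace it daily. Finish all discs with three sterile PBS washes and an hour in 37°C medium, then seed them together with plastic controls.

At days 3 and 7, compare the 25-to-0 mol% live density ratio between preparations. Use independent repeats in a two-way ANOVA to test whether preparation changes the charge effect. A ratio nearing one through neutral recovery means there is no charge requirement to locate. Recovery has not been widely tested, so titrate if a gap survives longer dialysis.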